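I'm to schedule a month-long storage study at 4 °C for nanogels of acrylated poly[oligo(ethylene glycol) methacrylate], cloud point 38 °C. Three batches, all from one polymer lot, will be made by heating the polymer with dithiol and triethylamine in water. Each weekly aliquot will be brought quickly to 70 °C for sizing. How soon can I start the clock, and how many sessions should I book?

Variation in starting material would be the obvious concern, but a single lot removes it. What bothers me is that every time point takes appearance as proof of integrity. An undemanding sign can persist when the thing that matters has failed, as when mutant flies keep their nerve branches with age while losing synaptic proteins from the terminals.

Even free chains form particles at 70 °C, so each measurement could create what it claims to find. Indeed, this aqueous recipe gives aggregates that dissolve in the cold, probably because collapse excludes the reagents. I could report a month's stability for nonexistent nanogels.

The clock therefore waits for a different synthesis. I'll combine polymer at 0.5 mg/mL, one thiol per acrylate and catalytic amine in THF, then promptly drip that into three volumes of stirred deionized water at 70 °C, leaving it vented in the hood for two hours. I'll book one qualifying session and four weekly ones, each with cold and hot readings. A batch enters storage only after showing reversible swelling.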